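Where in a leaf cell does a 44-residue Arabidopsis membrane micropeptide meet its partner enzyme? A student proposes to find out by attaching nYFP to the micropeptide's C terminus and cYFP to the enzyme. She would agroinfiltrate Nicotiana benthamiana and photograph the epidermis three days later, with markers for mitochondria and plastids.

Image both fragment pairings, and tag the micropeptide at each end. The reasoning starts from the signal, which arises only where both fusions arrive and assemble YFP. For a membrane protein this small, those places can vary with the fragment attached and with the terminus carrying it. Each image thus maps one configuration, and even a bright one may lack an entire organelle. It follows that darkness in one configuration cannot establish absence. Two pairings multiplied by two termini give four combinations. The student should report all four against her markers, calling any site unique to one provisional.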